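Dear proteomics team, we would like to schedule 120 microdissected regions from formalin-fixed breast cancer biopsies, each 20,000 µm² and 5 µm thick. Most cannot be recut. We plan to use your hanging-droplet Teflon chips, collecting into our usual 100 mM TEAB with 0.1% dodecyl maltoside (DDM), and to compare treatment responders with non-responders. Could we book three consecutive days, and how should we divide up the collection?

Thanks for the details. Your timetable commits irreplaceable material to an established recipe in a different setting. Components that reduce losses in one format can become a net cost in another, and consecutive bookings leave no time to find out.

We mean the DDM. There is probably little adsorption for it to prevent on our chips, where protein counts can be best without it and worsen with each increase. We don't know the reason. Both patient groups could lose coverage, taking possible response markers with it.

Please plan around plain 25 mM TEAB, and book a pilot a week ahead, because the picture across labs is mixed. From a spare block, send at least five matched regions for that buffer and five for the same buffer with 0.1% DDM. We will search each set on its own and fix the recipe before you cut the biopsies.

On the three main days, don't let the droplets shrink much below 10 µL before heating. Open drops lose about 0.13 µL a minute, so dispense 15 µL and collect in batches lasting no more than 40 minutes, with both patient groups in each.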